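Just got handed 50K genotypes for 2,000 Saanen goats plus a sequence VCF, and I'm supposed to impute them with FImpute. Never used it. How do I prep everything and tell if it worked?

Most of the work is making the two datasets agree, so first confirm that both use the same assembly, usually ARS1, and find out how the chip alleles are coded. Illumina TOP or A/B calls need converting to the VCF's REF and ALT using the manifest. Drop duplicate positions, unplaced markers and ambiguous A/T and C/G SNPs.

Filter the chip data to about 95% call rate for animals and SNPs. From the VCF, keep good quality biallelic autosomal SNPs with under 10% missingness and at least three minor allele copies. Plot chip against sequence allele frequencies, where flipped markers will fall on the opposite diagonal. Any goats in both sets should agree at about 98% or better. Flag 1 Mb windows with far more sequence variants and fewer chip markers than the chromosome's median. These may be duplicated or highly diverse regions, and tend to impute poorly.

FImpute needs a genotype file containing ID, chip number and an unbroken string of calls, coded 0, 1 and 2, with 5 for missing. The SNP file gives name, chromosome, position and each marker's index on each chip, with 0 where absent. Treat sequence as chip 1 and the 50K as chip 2, listing goats with both only once, as sequence. Add a pedigree with ID, sire, dam and sex if you have one. A short control file names these inputs and the output folder. Adapt the manual's example, try one small chromosome first, and read the report for parentage conflicts.

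A flagged block can make FImpute abort a whole chromosome. That may not happen in your goats, so leave them in at first. If it does, remove that chromosome's most extreme block from the genotype and SNP files, renumber the indices and rerun before blaming memory. Report the interval as untested.

To test the imputation, reduce a fifth of the sequenced Saanens to 50K, impute them from the rest, and rotate through five folds. Calculate the correlation between true and imputed genotypes by MAF, animal and 1 Mb window, since concordance flatters rare variants. Around 0.8 to 0.9 for common variants would be good from 50K, with rare ones much worse. Poor results everywhere suggest allele coding or too few Saanen references, while a few bad animals suggest sample swaps or different ancestry.

Keep those validation results for filtering, because FImpute's standard output is hard calls. If you need dosages and a quality score per variant for GWAS, Beagle 5 is the easier choice.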